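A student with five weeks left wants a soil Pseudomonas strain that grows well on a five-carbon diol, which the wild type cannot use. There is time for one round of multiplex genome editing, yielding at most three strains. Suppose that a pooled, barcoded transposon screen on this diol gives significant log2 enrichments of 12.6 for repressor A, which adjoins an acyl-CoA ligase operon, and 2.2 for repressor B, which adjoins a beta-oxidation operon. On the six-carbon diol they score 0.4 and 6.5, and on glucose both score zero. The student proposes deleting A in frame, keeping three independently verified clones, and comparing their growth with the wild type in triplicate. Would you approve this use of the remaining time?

A log2 enrichment of 12.6 is about 6,000-fold, whereas 2.2 is under fivefold, so A looks like the obvious target. The wild type does not grow on this diol, however, and the score therefore mostly counts doublings against a stationary background. Twelve or thirteen doublings could take one day or a week. The screen shows that losing A permits growth, but not that the growth is good.

One possible objection is that the insertions act by driving the neighboring operon, which a clean deletion would not reproduce. Removing a repressor should derepress its target anyway, so this is a minor risk. A general growth advantage is also unlikely, since both genes score zero on glucose.

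The more serious question is what limits flux once A is gone. Gene adjacency suggests, without proving, that A controls activation of the diol-derived acid to its CoA ester and that B controls the subsequent beta-oxidation. On the six-carbon diol, A barely matters and losing B gives about ninetyfold enrichment. Entry is apparently adequate there, and the capacity controlled by B is limiting. On the five-carbon diol, each B mutant still has A intact and is starved at the entry step, so its small score says little about its value once that step is open. That it gains at all suggests that the same enzymes handle five-carbon material, although it might be living on products released by A mutants.

Deleting A could thus simply move the bottleneck to beta-oxidation, with accumulating esters tying up the small CoA pool. A library of single insertions cannot reveal the benefit of removing both repressors. Three clones of one deletion would guard against stray mutations, but would spend the only editing round without testing that combination.

The proposal should be changed. The three strains should be one in-frame A deletion and two independently verified A and B double deletions, compared with the wild type in triplicate on the five-carbon diol. The double mutant is more likely than not to grow best, and the single deletion remains available if it does not.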